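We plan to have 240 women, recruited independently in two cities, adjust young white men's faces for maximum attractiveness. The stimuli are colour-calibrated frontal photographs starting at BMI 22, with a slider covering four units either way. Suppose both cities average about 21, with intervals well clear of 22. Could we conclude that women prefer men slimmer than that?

Most reviewers would ask about unusual raters, but agreement between two independent samples would largely answer them. My concern is that everyone is measured through one kind of display. Error bars omit whatever all the repeats share. Chemists meet this when they rank binding strengths by NMR: following a different proton on the same molecule can reverse a convincing order, for unknown reasons.

The photograph is your single proton, and you could mistake its lean optimum for a fact about men. Shown as 3D models in front and half-profile together, such faces are set about 1.4 BMI units heavier, which erases the slimming preference, whereas changing raters barely matters. The evidence is narrow, the cause is unknown, and neither format is known to be truer to life.

Claim only a preference in frontal photographs. To go further, have the same women adjust both formats in randomized blocks, and test each against 22 before pooling.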